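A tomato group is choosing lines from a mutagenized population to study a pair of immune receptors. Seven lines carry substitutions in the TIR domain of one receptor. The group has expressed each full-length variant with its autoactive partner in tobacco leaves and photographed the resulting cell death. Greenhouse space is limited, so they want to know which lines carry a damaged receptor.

Tissue dies once signaling passes a threshold. An overexpressed pair may pass it even with a weakened TIR domain, so death cannot establish that the domain is intact. Making the domain signal unaided can expose the weakness.

Therefore, find a wild-type TIR fragment that reliably kills tobacco tissue, introduce each substitution, and express it alone beside wild-type and GFP controls. Immunoblot fragments and full-length proteins before collapse. Choose variants that accumulate normally but reproducibly lose killing activity in either format. Evidence on fragment-only defects is limited, so confirm those genetically in tomato.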